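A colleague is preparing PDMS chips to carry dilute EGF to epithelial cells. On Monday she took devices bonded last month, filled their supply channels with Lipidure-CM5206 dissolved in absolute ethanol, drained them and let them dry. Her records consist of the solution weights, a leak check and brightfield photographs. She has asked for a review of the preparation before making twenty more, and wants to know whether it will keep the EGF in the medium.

Clear, leak-free channels arise whether or not a coating has anchored. Ethanol barely swells PDMS, and walls treated this way can bind protein much like bare ones. She should instead use 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, which probably traps the chains as the swollen surface shrinks. That blocking withstands ethanol washing and heat sterilisation. She should fill and drain in a fume hood, sparing the culture area, then dry to constant mass. Evidence is limited to albumin, so she should measure outlet EGF recovery before scaling up.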